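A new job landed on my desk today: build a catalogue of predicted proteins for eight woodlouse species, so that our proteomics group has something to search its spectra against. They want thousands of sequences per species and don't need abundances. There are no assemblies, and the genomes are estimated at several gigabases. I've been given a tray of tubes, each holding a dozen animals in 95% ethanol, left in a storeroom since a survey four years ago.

Samples like these are made by dropping live animals into alcohol, which draws water out of their tissues. That probably slows RNA decay enough to leave overlapping fragments, and those are all an assembler requires. So I shouldn't default to genomic DNA, where I'd pay mainly for noncoding reads and get genes split between contigs.

Spiders can give fairly complete transcriptomes after such storage. I can't assume woodlice will, so three animals go first, with their tube mates saved as vouchers and spares.

I'll blot them, pulverize each whole over liquid nitrogen, and extract using 900 µl of TRIzol and 8 µl of glycogen, with more for large animals. The overall Bioanalyzer size distribution will tell me which extracts to take into low-input cDNA amplification and Nextera XT. I'll sequence 500–700 bp fragments as 250 bp pairs, assemble with rnaSPAdes, filter out gut microbes and food, and translate the coding regions.

Truncated proteins would weaken the catalogue, so I'll examine fragmented BUSCOs and 3′ bias. I'll request fresh animals only where repeated attempts fail.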